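Dear colleague,

Fluorescence energy transfer is used to follow the assembly of the three proteins that fuse synaptic vesicles. Only two carry labels. Cut the third and release stops, yet terminals remain hotspots, probably because the labelled pair still binds. Evidence about two partners can outlast a function that needs three.

Your first project brings this to mind.

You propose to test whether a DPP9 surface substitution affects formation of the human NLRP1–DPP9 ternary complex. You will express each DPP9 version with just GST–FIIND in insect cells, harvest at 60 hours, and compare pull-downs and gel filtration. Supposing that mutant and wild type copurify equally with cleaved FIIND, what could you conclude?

You would be observing a pair and making a claim about a trio, so loss of the last member could go unseen. FIIND and DPP9 correspond to the labelled proteins, and free UPA to the unlabelled one. You could conclude that binding survives, but might wrongly call a damaging substitution harmless.

Unlike the neuron, your system may lack its third member from the outset. Autocleaved FIIND stays tightly assembled and can release too little UPA even for wild type. Groups disagree about this, so test each DPP9 with and without separately expressed UPA, fused to SUMO directly at residue 1213. On SEC–MALS, weak binary complexes should dissociate to 190–200 kDa DPP9 dimer. Call the mutant competent only if it matches wild type in forming the leading 250–265 kDa species.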